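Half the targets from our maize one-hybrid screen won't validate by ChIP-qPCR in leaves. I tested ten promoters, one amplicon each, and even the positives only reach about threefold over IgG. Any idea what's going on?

Five out of ten is a respectable validation rate, because yeast reports binding outside the native chromatin context. However, threefold over IgG is marginal, so you could be missing real targets. I would consider these causes in order:

1. The ChIP may be too weak to detect modest binding. Use young leaves, vacuum infiltrate with 1% formaldehyde for 10 to 15 minutes, isolate nuclei, shear to 200 to 500 bp and titrate the antibody.
2. Single amplicons can miss sites a few hundred bases away. Tile three or four products of 80 to 150 bp across each bait region, including the motif. Check them against your inbred's sequence, as maize promoters are polymorphic and repetitive.
3. Binding may occur in another tissue or condition. Check expression and public leaf ATAC-seq, then harvest where the factor is abundant and the promoters are open.
4. Some hits may bind only in yeast. A gel shift with intact and mutated motifs tests whether the interaction is specific.

Start by running tiled primers and two unbound regions on your existing DNA. Compare percent input, since IgG ratios are noisy. If neighboring amplicons rise, placement was the problem. If unbound regions also give threefold, your positives are background.

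Should enrichment stay weak, try ChIP with a tagged factor in leaf protoplasts, or DAP-seq for binding in vitro. Even good ChIP can miss occupied sites, so if a negative gene has the motif and responds to your factor, keep it as a candidate and compare intact and motif-mutated promoters in a protoplast reporter assay.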